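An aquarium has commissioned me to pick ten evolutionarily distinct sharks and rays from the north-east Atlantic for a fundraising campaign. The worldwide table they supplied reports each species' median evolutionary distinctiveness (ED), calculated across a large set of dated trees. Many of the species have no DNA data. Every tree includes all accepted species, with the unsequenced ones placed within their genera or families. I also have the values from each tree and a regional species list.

The species without DNA made me pause. When such animals are left off a tree and assigned a score afterwards, perhaps a family average or a share of their relatives' ED, they can gain or lose a place through the assignment rule alone. I would then want a recalculation or independent divergence dates before trusting the order.

In this table, though, they were on the trees when ED was calculated. Every number comes from branch lengths by the same procedure, and uncertainty about placement shows up as variation between trees. Rebuilding the trees would only repeat work already done.

So I'll use the medians as published, sort the worldwide list, keep the north-east Atlantic species and take the first ten. Experience with estimates for unsequenced species is mixed across labs, and a median can conceal a wide range. I can check how firm each choice is by counting the share of trees in which it makes the regional ten. Those shares will go beside the names I send to the aquarium.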